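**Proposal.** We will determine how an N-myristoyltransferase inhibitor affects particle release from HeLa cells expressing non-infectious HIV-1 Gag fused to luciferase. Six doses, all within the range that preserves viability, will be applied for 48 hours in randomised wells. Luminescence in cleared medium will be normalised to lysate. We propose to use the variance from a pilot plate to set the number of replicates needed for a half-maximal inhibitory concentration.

**Review.** Toxicity would be most reviewers' objection, but your dose range deals with it.

My concern is that the reporter responds regardless of what its carrier belongs to. Unwanted contributions then enlarge the estimate, however reproducible it is. In leaf labelling, for instance, a repeatable plateau can exaggerate how much malate serves photosynthesis, probably because other malate is labelled too.

Free Gag–luciferase would glow just as particles do. You could underestimate potency, or fit a rising curve, and extra replicates would only make that error more precise.

In a macrophage-like line, myristoylation inhibition lifts supernatant p24 about threefold while particle release becomes undetectable, apparently because soluble Gag exits. I only suspect this of your construct, so please test it before fixing the sample size. Spin cleared pilot medium from vehicle and each dose through 20% sucrose at about 120,000 g for an hour, and blot equal proportions of the pellets. If luminescence fails to follow pelleted Gag, base both the curve and the replicate calculation on the pellets.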